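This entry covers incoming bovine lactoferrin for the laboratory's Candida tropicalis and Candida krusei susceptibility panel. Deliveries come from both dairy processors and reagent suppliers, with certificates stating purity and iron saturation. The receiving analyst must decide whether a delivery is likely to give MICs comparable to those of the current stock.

Qualify deliveries by fragment profile and direct assay, because equal spare iron capacity can conceal a roughly 16-fold potency gap.

1. Run SDS-PAGE at 2 and 100 μg per lane, confirming by MALDI-TOF, since light loads hide fragments.
2. Assay both stocks untreated, depleted and loaded, remeasuring protein first, since dialysis dilutes it.
3. Compare the depleted portions, since intact protein can stay weak after stripping.
4. Test size fractions before assigning a mechanism. The fragment link is unproven, but activity that survives dialysis and disappears with iron does not exclude it.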